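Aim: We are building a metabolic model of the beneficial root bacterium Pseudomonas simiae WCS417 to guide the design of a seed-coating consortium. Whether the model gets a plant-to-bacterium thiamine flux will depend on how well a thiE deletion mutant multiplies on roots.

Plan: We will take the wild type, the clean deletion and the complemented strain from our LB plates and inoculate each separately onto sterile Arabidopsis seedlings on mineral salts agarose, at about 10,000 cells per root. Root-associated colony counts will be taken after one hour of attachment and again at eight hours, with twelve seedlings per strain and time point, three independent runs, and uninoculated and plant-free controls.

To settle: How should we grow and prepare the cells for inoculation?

Eight hours on a root allows perhaps three to five doublings, and our mutant may manage those without any thiamine from the plant. LB contains yeast extract, so cells taken from our plates will arrive stocked with thiamine pyrophosphate. The cofactor is needed in tiny amounts and is reused, so that stock can be shared among daughter cells for several generations. If the mutant kept pace with the wild type, we could end up modelling a plant flux that really came from our medium.

Washing would remove thiamine outside the cells but leave the internal pool. The complemented strain cannot expose the problem, because it makes its own, and the one-hour count only corrects for attachment. Even our plant-free control could reassure us falsely. Mineral salts agarose offers almost no carbon, so the mutant should stall there whatever its reserves. Growth only on roots might then mean that the plant supplied nothing more than sugars and organic acids. Feeding by other microbes is much less of a worry, given sterile seedlings and uninoculated controls.

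We therefore need to run down the reserve before inoculation, which requires growth, since cells resting in buffer will not dilute it. We cannot say in advance how many generations that will take, but the point where the mutant falls behind a thiamine-supplemented culture will tell us. Starving it far beyond that point risks a long lag, which would look like a root that supplies nothing. We are fairly sure carryover could distort an assay this short, though less sure by how much.

We should wash all three strains and grow them in thiamine-free minimal medium with a defined carbon source, diluting to keep them out of stationary phase. As soon as the mutant shows clear thiamine limitation, we harvest, wash and adjust each to 10,000 viable cells per root. Two controls should use that same mutant inoculum. One goes on plant-free agarose with added carbon, where it should barely multiply, and the other goes on roots with added thiamine, where it should recover within the eight hours. If both behave, growth on unsupplemented roots is good grounds for adding the flux.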